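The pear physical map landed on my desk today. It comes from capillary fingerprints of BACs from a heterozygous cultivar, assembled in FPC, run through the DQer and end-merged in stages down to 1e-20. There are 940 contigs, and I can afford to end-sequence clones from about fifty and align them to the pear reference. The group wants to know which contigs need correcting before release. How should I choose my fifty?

My instinct says the loosest merges, but strong band sharing can fuse unrelated regions in the stringent initial build. The DQer merely tightens cutoffs, so these chimeras keep their questionable (Q) clones, and most may survive even 1e-60. I'll rank contigs by Q clones divided by total clones and start with those above roughly 20%. Anchors decide: I split when at least two clones align to one chromosome and two others to another. Experience differs between labs, so I'll reserve slots for late merges and random low-Q contigs, then compare confirmation rates.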